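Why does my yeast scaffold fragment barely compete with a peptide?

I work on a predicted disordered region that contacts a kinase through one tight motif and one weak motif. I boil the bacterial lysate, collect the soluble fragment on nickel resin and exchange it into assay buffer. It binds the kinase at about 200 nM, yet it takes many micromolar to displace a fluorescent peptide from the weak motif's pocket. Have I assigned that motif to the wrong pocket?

A fragment held by a tight anchor can bind well while its second motif hardly occupies its pocket. Your assignment may therefore be right. Even a region predicted to be disordered can contain local structure that lines up its motifs, and cooling after boiling may not bring that structure back.

Make a batch by cold lysozyme lysis, with no heat, urea or guanidine at any stage. Prepare a weak-motif deletion and an anchor mutant the same way. Check intact masses too, since clipping off a terminal motif could produce your symptoms.

Then titrate the boiled and unboiled fragments against the fluorescent peptide, and measure their overall affinities without wash steps. Fit competition constants that account for probe binding and kinase depletion. If the motifs cooperate well, the competition constant should approach the overall dissociation constant, and the deletion should bind more weakly.

If skipping the boil improves competition much more than affinity, the preparation was responsible. Simply having less active protein would shift both similarly. This effect has little documentation across proteins, so let that comparison decide.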